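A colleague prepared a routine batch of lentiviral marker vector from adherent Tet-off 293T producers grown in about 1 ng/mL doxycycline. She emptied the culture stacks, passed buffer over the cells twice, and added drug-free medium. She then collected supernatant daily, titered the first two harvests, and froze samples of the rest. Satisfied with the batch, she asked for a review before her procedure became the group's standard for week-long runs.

The yield of a week-long run is a sum over all its harvests, so it depends on how long the cells stay attached and productive. Two early titers cannot show that. Washed cultures may start strongly, yet their totals tend to be lower and less consistent, probably because washing disturbs the fragile layer.

The main revision is to delete both buffer passes. She should drain gently, then promptly and slowly add 0.16–0.24 mL/cm² of warm complete medium without doxycycline. One part leftover medium in 49 parts fresh already dilutes the drug fiftyfold. She should discard and replace that medium at 24 hours, then collect and refeed daily from 48 hours until cells are shedding heavily.

Every harvest needs an infectious titer and a detached-cell count. To score a run, she should multiply each titer by its volume, add the products, and divide by growth area. The size of the benefit is not well established, but scoring replicate stacks with and without washing would show it for her cells.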